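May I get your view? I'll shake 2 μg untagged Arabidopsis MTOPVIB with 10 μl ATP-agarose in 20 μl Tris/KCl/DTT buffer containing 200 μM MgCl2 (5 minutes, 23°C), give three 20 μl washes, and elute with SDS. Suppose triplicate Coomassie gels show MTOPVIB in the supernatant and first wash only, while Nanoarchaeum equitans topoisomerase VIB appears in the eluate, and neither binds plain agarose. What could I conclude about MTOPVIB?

The comparison rests on two proteins meeting the same resin, buffer and washes. Retention of topoisomerase VIB on ATP-agarose, but not plain agarose, shows that the ligand is accessible and that the magnesium and incubation time suffice for a related ATP-binding protein. Recovery of MTOPVIB in the early fractions shows that it was detectable and had not simply precipitated onto the beads.

Washing losses need not cancel, however, because MTOPVIB might release ATP faster than the archaeal protein. The size of this risk depends on the resin. ATP-agarose typically carries roughly millimolar ligand, so a protein that dissociates tends to rebind, and three washes of only two bed volumes each are gentle. A moderately weak binder should therefore trail through the later washes and leave some material in the eluate. Protein confined to the supernatant and first wash is what simple carryover of liquid among the beads would produce. To hide in that pattern, binding would have to be very weak, roughly in the high-micromolar to millimolar range or worse. That remains possible, but it would already be a marked departure from the control.

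The proteins could also differ in what they need to bind. MTOPVIB might be misfolded, require its SPO11 partners, or be unable to accept ATP with this particular tether. Nothing in the result points to these explanations, and an untagged, soluble protein tested at 23°C against a homologue is a fair comparison. They mainly limit how far the finding extends.

The supported conclusion is that isolated MTOPVIB shows no detectable stable binding to ATP-agarose under conditions in which archaeal topoisomerase VIB binds. This is consistent with a degenerate ATP-binding site that has lost or greatly weakened the ancestral activity. It does not exclude very weak binding or binding within the assembled meiotic complex.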